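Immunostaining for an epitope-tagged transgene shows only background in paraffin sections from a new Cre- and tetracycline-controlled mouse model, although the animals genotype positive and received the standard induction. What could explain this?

My first suspicion is the staining, since tag antibodies often perform poorly in paraffin, but a new model may also fail to express. The quickest way to separate these is a western blot and RT-qPCR on fresh target tissue from induced and uninduced mice. Include DNase treatment and a no-RT control, because transgene DNA can mimic transcript.

- If protein is present, detection is the problem. Compare heat retrieval in citrate at pH 6 and Tris-EDTA at pH 9, limit fixation to about 24 hours, and use a rabbit antibody with polymer detection to avoid mouse IgG background. A paraffin-embedded pellet of cells expressing your construct makes a good positive control. Fall back on lightly fixed frozen sections.
- If transcript is absent, check the doxycycline logic first. An rtTA needs doxycycline, typically 625 mg/kg chow or 2 mg/mL in water for a week, continued until harvest. A tTA needs withdrawal, often for two weeks or longer.
- If the regimen is right, Cre may not have removed the stop cassette. Routine genotyping only shows inheritance, so run a PCR for the recombined allele in target tissue and measure transactivator RNA. For CreER, try fresh tamoxifen at 75 to 100 mg/kg daily for five days, alongside a Cre reporter.
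- If Cre works but transactivator RNA is low or absent, consider switching the transactivator line. A Cre-dependent tTA that drives a reporter well can fail outright in a new cross. With neuronal CreER drivers, ztTA may give no expression despite its strong promoter, so try ROSA-LNL-tTA. The better line may vary by cross, so blot a few mice before expanding.
- If recombination and transactivator expression are fine, suspect a silenced responder, which is common with randomly integrated tetO transgenes. Reconfirm its genotype, then screen other founders or move to a targeted insertion. For brain targets, poor doxycycline penetration can also limit rtTA induction.
- If transcript is present without protein, sequence the construct to confirm that the tag is in frame, and try an antibody against the protein itself, since tags can be cleaved off.

At the next harvest, split each tissue between snap freezing, frozen sections and paraffin, so one cohort covers all these tests.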